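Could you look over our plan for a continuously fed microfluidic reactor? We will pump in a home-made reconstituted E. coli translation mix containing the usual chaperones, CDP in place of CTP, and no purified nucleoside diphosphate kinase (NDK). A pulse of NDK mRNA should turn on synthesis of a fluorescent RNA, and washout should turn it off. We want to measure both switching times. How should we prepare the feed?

Your feed continually replenishes the chaperones, along with anything they carry. Trigger factor preparations can contain high NDK-like activity that withstands stringent repurification, so withholding purified NDK may not give you an off state. Although this is established for only one laboratory's preparation, treat yours as suspect.

Omit trigger factor, which peptide synthesis does not require. If its contaminant is adenylate kinase, that step might not reduce CTP production. Also repurify the other proteins on two successive affinity columns in stringent buffer, and wash the ribosomes with salt and detergent. Feed this mix, and time both switches against its mRNA-free baseline.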